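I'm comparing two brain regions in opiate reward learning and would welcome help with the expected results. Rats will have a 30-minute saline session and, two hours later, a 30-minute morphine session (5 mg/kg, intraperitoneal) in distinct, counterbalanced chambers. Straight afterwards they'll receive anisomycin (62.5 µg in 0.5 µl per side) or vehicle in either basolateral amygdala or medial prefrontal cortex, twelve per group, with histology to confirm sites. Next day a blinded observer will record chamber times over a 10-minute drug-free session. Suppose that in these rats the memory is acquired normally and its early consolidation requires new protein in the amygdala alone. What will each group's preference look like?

Training occurs under morphine and testing without it, so state-dependent retrieval deserves consideration. To mislead, it would have to hide nearly the whole preference. Yet morphine place preference is routinely expressed drug-free at this dose, and all four groups undergo the same change of state. Any weakening would affect the vehicle groups too, and would not single out amygdala anisomycin.

Timing is the next question. Morphine acts within roughly ten minutes, well inside the session, and the saline session comes first, avoiding carryover. Anisomycin arrives roughly 35 to 45 minutes after conditioning begins, acts within tens of minutes and inhibits synthesis for several hours. Some early protein will escape, but the block should cover most of a consolidation period lasting hours and largely subside before testing.

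Spread could also blur the regional comparison. Each side receives about 0.24 µmol, giving roughly 20 mM across 10 µl of tissue, far above the micromolar levels that inhibit translation. Neighbouring amygdala nuclei may therefore be affected, and local firing may be depressed. However, prefrontal cortex lies several millimetres away, and the total dose, roughly 0.4 mg/kg, is far below systemic amnesic doses. Prefrontal infusion is unlikely to inhibit the amygdala enough to matter.

Both vehicle groups and the prefrontal anisomycin group should therefore show a similar preference for the morphine chamber, probably modest after one pairing. The amygdala anisomycin group should show little or none, spending about equal time in the two chambers.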